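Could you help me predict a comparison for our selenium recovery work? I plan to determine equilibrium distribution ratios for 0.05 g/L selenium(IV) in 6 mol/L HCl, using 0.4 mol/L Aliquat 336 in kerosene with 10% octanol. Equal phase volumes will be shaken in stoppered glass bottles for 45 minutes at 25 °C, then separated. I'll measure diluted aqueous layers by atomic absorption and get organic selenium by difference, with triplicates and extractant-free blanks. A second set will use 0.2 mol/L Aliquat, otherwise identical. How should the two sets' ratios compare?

If these ratios turned out wrong despite tight triplicates and clean blanks, I'd first suspect the calculation by difference, which counts all missing selenium as extracted. The blanks cover losses to glass, vapour and diluent, but cannot reveal a reaction caused by the Aliquat itself. Selenium(IV) is readily reduced in strong HCl, and you have only about 0.6 mmol/L, so a reducing impurity at a few tenths of a percent of the extractant could deposit elemental selenium. However, the quaternary ammonium salt is not a reductant, and its usual alcohol and amine impurities should react slowly at 25 °C. I consider substantial loss unlikely, and a red haze or interfacial film would probably betray it.

I'd also ask whether 45 minutes is enough, since triplicates would agree just as well short of equilibrium. The transfer half-time would have to exceed roughly ten minutes to matter much. Protonation, chloride association and ion pairing are fast, and well-shaken phases of this kind normally equilibrate within minutes, so I dismiss that.

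I therefore expect the 0.4 mol/L set to give the higher distribution ratios. Both sets have a several-hundredfold excess of extractant, so loading is negligible. My rough estimate is a twofold difference if one Aliquat unit associates with each selenium species, approaching fourfold if two do. Extraction by octanol, which your blanks will show, and extractant aggregation could narrow the gap, so I wouldn't infer stoichiometry from two concentrations. Stripping one organic layer would conveniently confirm the mass balance.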